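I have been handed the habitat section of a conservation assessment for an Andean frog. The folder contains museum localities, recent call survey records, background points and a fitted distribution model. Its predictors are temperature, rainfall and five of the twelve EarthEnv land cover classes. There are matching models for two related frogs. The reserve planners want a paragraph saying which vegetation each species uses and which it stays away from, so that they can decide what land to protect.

My first impulse is to translate the response curves straight into prose. But these layers merge several classified maps, and a forest score of 40 could mean either partial forest or a dispute among sources. Disputes spread the score across classes. A frog living on badly mapped slopes could therefore appear to dislike nearly everything.

I'll start with one table showing the direction of each important class response for all three frogs. If classes as different as forest, grass and crops all fall, and nothing rises, I should be suspicious.

The essential job is then to calculate certainty for every pixel as C = max(p1, ..., pK), where each p is a class score. Our five classes won't be enough, because a pixel could belong firmly to one we dropped. I need every land class, leaving out only open water.

I'll put the C map next to each suitability map and plot C at frog localities against C at background points. No accepted threshold exists, so the background is my yardstick. Steep, cloudy slopes deserve the closest look, since source maps are often worse there.

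If the frogs occupy high-C pixels and respond positively to something sensible, such as forest, I can worry less. If their best sites have low C, I'll make no claim about preference or avoidance. I'll tell the planners that those sites have uncertain land cover, which could mean real patchwork, vegetation that fits no category, or mapping mistakes. Field plots or independent, sharper imagery could distinguish these. A Shannon index from the same layers couldn't, since disagreement inflates it too.

Finally, I'll refit with climate only, and again with canopy structure or productivity replacing land cover, comparing predicted area and overlap alongside AUC. Good AUC and high importance don't establish that a layer describes habitat, and the replacements may do no better. The evidence for this problem comes from plants and lacks ground validation, so I can't assume its size here. These frogs might really use edges.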